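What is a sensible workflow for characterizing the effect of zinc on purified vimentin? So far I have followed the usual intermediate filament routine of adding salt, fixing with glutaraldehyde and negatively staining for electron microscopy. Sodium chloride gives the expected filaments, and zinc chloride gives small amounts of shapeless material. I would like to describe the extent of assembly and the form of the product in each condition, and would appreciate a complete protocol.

The essential change is to run the zinc reaction on a microscope slide and view it there without washing. Zinc can drive vimentin into long, thick bundles, yet even fixed samples leave grids almost empty. The bundles probably fail to stick or come off during blotting and rinsing, although this has not been tested.

1. Bring vimentin to 10 µM in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. Pipette 5 µL onto a slide and mix in 5 µL of ZnCl₂ at twice the desired concentration. Try a range that includes 500 µM final, with 2.5 mM final as the positive control.
3. Apply a coverslip and leave it for about 15 minutes at room temperature, protected from drying.
4. Search large fields for fibres by differential interference contrast, then increase the magnification.
5. Make control slides with no added salt, with 150 mM NaCl, and with zinc but no protein.
6. Continue making grids of both salt conditions. NaCl filaments are too thin to resolve optically, so their slide may look blank.
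7. Centrifuge a parallel reaction for 30 minutes at 100,000 × g and run pellet and supernatant on a gel. Protein in the pellet suggests that sparse grids have missed the product.
8. To verify that the fibres contain protein, label vimentin for 15 minutes with a tenfold molar excess of FITC. Desalt, mix 1:4 with unlabelled vimentin, assemble on a slide, and view by confocal fluorescence.
9. To detect associated zinc, add 1 mM Zinquin acid to a separate, unlabelled reaction before covering it. Excite near 360 nm and collect at 450–520 nm.
10. To assess reversibility, treat a 500 µM zinc reaction with 1 mM TPEN for 30 minutes. Disorganized fibres and dimmer Zinquin fluorescence argue against irreversible aggregation.

The evidence is strongest for hamster protein at 2.5 mM zinc, which is why you should titrate. These images cannot reveal filament packing, and the glass or mixing may affect morphology. The zinc levels are also far above those free in cells. Assess other cations separately, since magnesium yields short filaments that grids show readily.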